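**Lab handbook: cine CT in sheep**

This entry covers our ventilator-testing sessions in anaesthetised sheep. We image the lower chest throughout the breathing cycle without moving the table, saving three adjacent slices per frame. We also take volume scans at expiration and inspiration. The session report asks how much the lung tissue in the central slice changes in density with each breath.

Most people simply subtract expiration from inspiration, but those frames contain different tissue. In pigs, density above the diaphragm rises cranially by roughly 3 HU/mm, so inspiration imports denser lung and makes the observed fall conservative. Reports are mixed, and sheep need checking.

1. Regress inspiratory density on slice position, counting cranially as positive, because this slope, g, determines the bias's direction.
2. Register the volumes deformably, because caudal displacement, d, scales the bias.
3. Subtract g × d from the inspiration-minus-expiration change, since that portion reflects movement.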